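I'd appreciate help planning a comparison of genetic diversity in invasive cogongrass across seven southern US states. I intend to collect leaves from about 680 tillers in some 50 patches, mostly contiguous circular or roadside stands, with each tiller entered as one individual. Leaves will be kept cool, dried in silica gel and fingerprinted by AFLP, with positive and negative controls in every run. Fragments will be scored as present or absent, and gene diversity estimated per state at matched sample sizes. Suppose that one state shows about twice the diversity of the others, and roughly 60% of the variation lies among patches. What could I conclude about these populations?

You could conclude that the tillers sampled in one state are more varied and that patches differ genetically. You could not yet conclude that its plants are twice as diverse, or that the 60% reflects restricted gene flow among breeding populations.

The reason is that cogongrass spreads vigorously by rhizomes. A contiguous circular patch is often one or a few clones, and roadworks can carry the same clone to distant stands. With about 14 tillers per patch, your 680 samples may represent only dozens to a few hundred genetic individuals.

Counting a clone repeatedly weights allele frequencies by its spread, lowers variation within patches and raises the share among them. It also exaggerates your statistical confidence. Matching tiller numbers does not fix this, because states may differ in clonality. With only about seven patches per state, one or two divergent clones could produce the twofold difference.

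You can resolve this with the same fingerprints. Run replicate extractions to estimate AFLP scoring error, then use that error to set a threshold for assigning tillers to clones. Report genotypic richness, and repeat the diversity and variance analyses with each clone counted once per patch, resampling by patch for uncertainty. If possible, collect fewer tillers from more patches.

If the state remains more diverse after that correction, multiple introductions or more sexual reproduction become reasonable explanations to investigate.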